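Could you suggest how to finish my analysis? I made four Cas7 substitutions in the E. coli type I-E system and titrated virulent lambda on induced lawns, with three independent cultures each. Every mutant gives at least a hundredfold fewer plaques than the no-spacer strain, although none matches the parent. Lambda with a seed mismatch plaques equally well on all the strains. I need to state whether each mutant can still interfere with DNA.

Use the titrations you have. Calculate log10(no-spacer titre/mutant titre) for each replicate, and report the mean and confidence interval beside the escape-phage control.

Plaque assays become inconclusive when a mutant shows no protection, because repeated infection may conceal weak defence. You would then transform pre-induced cells with target, escape and empty plasmids. Here, every mutant clearly reduces plaquing, and the seed mismatch removes that effect, so there is no negative result that could hide activity. Conclude that all four retain target-specific interference, with less phage protection than the parent.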